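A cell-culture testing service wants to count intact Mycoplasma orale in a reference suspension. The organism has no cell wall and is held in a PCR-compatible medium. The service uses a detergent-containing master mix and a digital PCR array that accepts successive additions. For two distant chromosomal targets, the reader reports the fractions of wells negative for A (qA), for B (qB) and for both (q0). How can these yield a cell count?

Two distant targets reliably share a well when their cell arrives unbroken. With c cells and a and b free targets per well, Poisson statistics give qA = exp(−c−a), qB = exp(−c−b) and q0 = exp(−c−a−b). Hence c = ln[q0/(qA × qB)].

Lysis in a premix, however brief the wait, shifts signal from c into a and b. Lysis after confinement leaves c unchanged. Therefore, partly fill the wells with cells in medium, add concentrated PCR mix, then seal with oil. For this organism, the benefit needs checking against a premixed sample.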